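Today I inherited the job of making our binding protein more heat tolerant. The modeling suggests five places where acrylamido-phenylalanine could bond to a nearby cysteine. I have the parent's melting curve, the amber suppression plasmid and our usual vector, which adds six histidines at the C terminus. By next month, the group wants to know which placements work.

That vector would conveniently exclude truncated chains, but tagging plus nickel purification can give dimers and oligomers with this residue. I might blame a perfectly good placement. I'll leave the tag out of the gene, since cutting it off could come too late. I'll pick an ion exchanger and pH to suit our protein's isoelectric point and stability, check fractions for truncations, and hold the pool overnight near pH 8.5 before scoring closure. The warning rests only on myoglobin, so if untagged purification proves awkward, I'll compare both routes.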